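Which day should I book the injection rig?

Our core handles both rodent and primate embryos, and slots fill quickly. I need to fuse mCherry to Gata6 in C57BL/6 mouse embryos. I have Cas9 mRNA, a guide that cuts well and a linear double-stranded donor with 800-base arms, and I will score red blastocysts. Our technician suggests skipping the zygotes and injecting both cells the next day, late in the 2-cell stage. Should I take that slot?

Best answer: Yes, take it. Waiting for cleavage causes trouble when people carry that schedule over to cynomolgus monkeys. There, knock-in tends to be best in zygotes, much poorer at two cells and poorest at four, possibly because cleaving monkey embryos lack the long G2 phase and open chromatin that favor insertion. Your embryos are mouse, and they have both features at the late 2-cell stage. You can expect roughly twice the rate you would get from zygotes.

Book the rig for 45–48 hours after hCG. Inject both blastomeres with 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor. To reduce competing microhomology-mediated end joining, you can include 100 ng/µl CasRx mRNA and three or four Polq guides at 50 ng/µl each. Some loci gain little from this, so check it against control guides and confirm the knockdown by quantitative RT-PCR.

Report red blastocysts as a share of all the embryos you injected, and sequence both junctions before trusting the fusion.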